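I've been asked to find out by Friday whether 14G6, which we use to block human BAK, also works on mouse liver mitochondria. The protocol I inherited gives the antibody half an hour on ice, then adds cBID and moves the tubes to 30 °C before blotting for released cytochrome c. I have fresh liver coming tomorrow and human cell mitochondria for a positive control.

Ordinarily I'd copy the human protocol, but that could make a usable antibody look inactive. 14G6 binds mouse BAK slowly, possibly because a loop has to move aside, and little may be bound on ice. Warming after cBID goes in is too late, because activation can destroy the epitope and release is irreversible. My human control would pass regardless.

So the warmth has to come before the cBID. I'll give both species 5 µg antibody per 50 µL for 30 minutes at 30 °C, with a matching set on ice. Then I'll take aliquots for native gel shift, add cBID and assay as normal. I also need warmed tubes without cBID, with and without antibody, in case heat alone causes release.

Binding and protection should rise together. If protection is partial, I'll lengthen the pre-incubation until the shift plateaus, then add more antibody, since these starting conditions aren't optimized.

Friday's answer will state the pre-incubation temperature. A negative from ice alone would have to go down as inconclusive.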